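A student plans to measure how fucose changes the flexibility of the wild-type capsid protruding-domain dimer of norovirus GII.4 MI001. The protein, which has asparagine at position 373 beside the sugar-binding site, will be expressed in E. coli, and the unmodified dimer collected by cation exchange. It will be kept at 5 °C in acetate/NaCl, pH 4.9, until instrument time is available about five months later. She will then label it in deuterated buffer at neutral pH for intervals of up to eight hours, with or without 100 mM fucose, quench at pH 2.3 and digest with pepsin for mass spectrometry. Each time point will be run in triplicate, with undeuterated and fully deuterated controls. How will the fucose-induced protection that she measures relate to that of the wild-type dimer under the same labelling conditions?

Hydrogen–deuterium exchange measures how readily backbone amides take up deuterium. Where a bound sugar shields amides or stabilises their hydrogen bonds, uptake slows, and the difference with and without fucose gives the protection. This represents the wild type provided that the protein is still chemically wild type when labelled.

That deserves thought here because Asn373 in GII.4 protruding domains can deamidate unusually quickly, forming isoaspartate and weakening sugar binding. Cation exchange removes the modified forms at the outset, so the question is how much forms again in five months.

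Deamidation proceeds through a succinimide, formed when the deprotonated backbone nitrogen of the next residue attacks the asparagine side chain. The reaction therefore depends strongly on pH and temperature, and pH 4.9 is near the range where it is slowest. As a rough estimate, dropping from neutral pH to 4.9 slows it about a hundredfold, and cooling from 37 °C to 5 °C slows it by a further few tens of times. Even a half-life of only a couple of days in warm, neutral buffer would stretch to a decade or more. Five months would then convert a few percent at most, too little to change the protection appreciably. Storage at neutral pH would have been a different matter.

The labelling step is at neutral pH, but it lasts only eight hours at most, and freshly purified wild-type protein would undergo the same exposure. Fucose binds weakly, so 100 mM is an appropriate concentration, and the fully deuterated control allows correction for label lost during digestion and analysis.

Her measured protection should therefore match that of the wild-type dimer under the same labelling conditions, within experimental error, in both its location and its size.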